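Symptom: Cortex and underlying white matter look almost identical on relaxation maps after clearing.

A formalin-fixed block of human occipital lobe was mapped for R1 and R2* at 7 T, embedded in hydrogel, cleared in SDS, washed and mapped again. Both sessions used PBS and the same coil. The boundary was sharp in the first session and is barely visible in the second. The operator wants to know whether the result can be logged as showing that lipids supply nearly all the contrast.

Not yet. Clearing can swell tissue to roughly triple its volume, diluting whatever remains, and PBS does not restore its size. Equilibrate the unstained block in 47.5% 2,2′-thiodiethanol (TDE), confirm that grey and white matter volumes are near baseline, and rescan. Some contrast may return. For each rate, take C as white minus grey and report 1 − C(after)/C(baseline) in both media. Evidence for recovery is thin, so measure it in your own block. Include a vial of medium, because TDE itself alters relaxation. Neither figure is a pure lipid fraction.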